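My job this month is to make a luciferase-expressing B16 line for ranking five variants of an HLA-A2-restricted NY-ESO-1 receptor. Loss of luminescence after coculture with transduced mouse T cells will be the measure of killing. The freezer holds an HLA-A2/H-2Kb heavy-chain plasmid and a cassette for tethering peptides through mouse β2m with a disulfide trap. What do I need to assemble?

The freezer cassette is tempting, but it could make all five variants look dead. In B16, this hybrid and epitope give no response when tethered with mouse β2m and either a trap or Y84A, even from T cells that kill pulsed targets well.

I'll copy the design that works in full, since the decisive feature hasn't been pinned down. That means human β2m leader, epitope, 15 glycine-serine residues without cysteine, mature human β2m, 20 glycine-serine residues, then the membrane-anchored hybrid with native Y84 and H74L.

I'll check expression by staining human β2m. For ranking, I also need an irrelevant-epitope trimer and a nearly nonbinding receptor, because even poor receptors can respond a little to this design.

The plain heavy-chain plasmid gives me my reference target: B16 expressing it, pulsed with 10 µM NY-ESO-1 C9A peptide, at two T cells per target. Both kinds of target get IFN-γ beforehand. Specific killing of only the pulsed cells would implicate my trimer. No variant gets marked inactive until I've run it on both.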